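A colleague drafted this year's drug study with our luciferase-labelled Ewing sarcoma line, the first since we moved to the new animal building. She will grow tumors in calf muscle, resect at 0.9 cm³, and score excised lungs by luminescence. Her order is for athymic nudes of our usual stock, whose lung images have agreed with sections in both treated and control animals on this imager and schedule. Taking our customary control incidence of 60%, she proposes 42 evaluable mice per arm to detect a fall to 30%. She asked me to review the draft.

The plan is sound. An inherited luminescent fraction becomes unreliable when the host strain changes, because that fraction is the true incidence multiplied by the chance of detecting an affected lung. A host with slower tumor growth, as BALB/c nudes can be for Ewing sarcoma, may carry metastases about as often while keeping them too small to image. Such a study has to be scored and powered on histology, although experience differs between laboratories and each pairing of line and host needs its own check.

Her order, however, is for the usual athymic stock, and imaging already agrees with histology in that host, with these cells, on this instrument and schedule. She can keep both the endpoint and the planning figure, and proceed as follows.

1. Implant the usual cell dose and randomize the mice to drug or vehicle.
2. Resect each primary at 0.9 cm³, and log the date as usual.
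3. Collect lungs at the established interval, keeping the luciferin dose, delay to imaging and exposure unchanged.
4. Have someone blind to treatment call each lung positive or negative against the existing threshold.
5. Compare the two proportions, and report their difference with a confidence interval.

Her arithmetic also holds. With control incidence a, treated incidence b and their mean m, the number per arm for 80% power at two-sided 5% significance is approximately

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Entering a = 0.6, b = 0.3 and m = 0.45 gives 42. She should add our normal allowance for surgical losses when she places the order. A fresh strain pilot would spend animals on a question we have already answered, so I approved the study with luminescence as its primary endpoint.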